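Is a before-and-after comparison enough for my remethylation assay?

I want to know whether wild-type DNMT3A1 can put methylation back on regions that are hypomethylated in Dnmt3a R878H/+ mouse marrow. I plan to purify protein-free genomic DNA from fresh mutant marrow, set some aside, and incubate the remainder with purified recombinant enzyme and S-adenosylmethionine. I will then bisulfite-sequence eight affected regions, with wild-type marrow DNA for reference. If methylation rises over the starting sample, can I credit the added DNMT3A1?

Yes. Subtract the starting aliquot's methylation from the treated aliquot's methylation, and credit the difference to the enzyme.

Comparing against starting material goes wrong when the rescue takes place in cultured marrow cells. After two weeks with cytokines and an empty vector, R878H/+ mouse cells have more methylation at their hypomethylated regions than fresh mutant marrow. Those experiments have to be judged against a time-matched empty-vector culture. The cells' remaining functional DNMT3A may be remethylating the regions, or lineage depletion and culture may favor cells that were more methylated already.

You are working with protein-free DNA divided from a single preparation. It contains no endogenous methyltransferase, and there are no cells to enrich or expand. Both possible sources of that background gain are absent, which makes the reserved aliquot the right baseline.

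The ordinary procedure is all you need:

1. Divide each mouse's purified DNA into a starting aliquot and a reaction aliquot, and store the starting one frozen.
2. Incubate the reaction aliquot with DNMT3A1 and S-adenosylmethionine under the conditions recommended for your enzyme, then stop the reaction and clean up the DNA.
3. Bisulfite-convert the starting, treated and wild-type DNA together.
4. Amplify and sequence your eight regions, scoring the same CpGs in every sample.
5. For each region, divide methylated calls by total calls to obtain the methylation level.
6. Calculate treated minus starting methylation for each mouse. To express this as a fraction of the deficit restored, divide it by wild-type minus starting methylation.

Run the assay as you planned it, and report the increase at each region as methylation deposited by recombinant DNMT3A1 on purified marrow DNA.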